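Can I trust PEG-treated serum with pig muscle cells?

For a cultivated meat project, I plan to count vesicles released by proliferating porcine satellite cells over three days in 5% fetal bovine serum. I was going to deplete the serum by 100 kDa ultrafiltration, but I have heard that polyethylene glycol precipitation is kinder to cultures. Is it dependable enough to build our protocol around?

Best answer: It preserves human adipose stem cell growth, though that is no guarantee for pig muscle. Ultrafiltration strips most serum protein and can slow stem cells that still look viable. PEG matches its particle removal and keeps roughly quadruple the protein.

Bring serum to 10% PEG 6000, chill overnight at 4°C, spin at 1,500 × g for 30 minutes and use 5% sterile-filtered supernatant. Adopt it if day-three cell counts match those in untreated serum and PEG alone leaves your readout unchanged. Failing that, use ultracentrifugation of diluted serum.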